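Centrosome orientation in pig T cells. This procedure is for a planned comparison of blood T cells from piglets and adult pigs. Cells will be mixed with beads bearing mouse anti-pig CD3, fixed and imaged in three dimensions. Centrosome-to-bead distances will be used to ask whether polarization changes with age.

1. Check bead location first. Human T cells can engulf anti-CD3 beads, making short distances ambiguous, so treat uptake as a risk in pig cells.
2. Stain fixed, unpermeabilized samples with fluorescent anti-mouse IgG. Free beads should label, whereas enclosed beads won't.
3. Add a membrane stain and classify 50–100 contacts per age group in z-stacks, separating external, deeply wrapped and enclosed beads.
4. If uptake is rare and similar, score only external beads and report exclusions. Otherwise, exclusions could distort the sample, so switch to a flat stimulatory surface.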